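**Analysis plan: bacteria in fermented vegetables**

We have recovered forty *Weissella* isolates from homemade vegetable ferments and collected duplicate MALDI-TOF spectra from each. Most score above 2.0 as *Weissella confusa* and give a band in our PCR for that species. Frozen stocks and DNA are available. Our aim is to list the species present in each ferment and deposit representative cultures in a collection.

The existing results will initially count as genus identifications. An unrepresented sister species can share enough peaks and primer sites to pass both tests, because no better library entry competes for it. Low scores from distant relatives would not exclude this.

1. We will first compare the library's contents with the described *Weissella* species, looking especially for close relatives such as *W. cibaria*. This check determines how much the scores mean. If any are absent, isolates will be recorded as "*Weissella* sp.", whatever their score, PCR result or source, with the presumptive name in a separate column.

2. We will sequence nearly the entire 16S gene, including its variable beginning, and compare it with type strains. We will not use a 97% or 98% cutoff, which would merge close species.

3. We will align and concatenate housekeeping genes suited to the genus and build a bootstrapped maximum-likelihood tree containing type strains and several confirmed isolates. An isolate must lie inside a species cluster to receive its name. A well-supported adjacent branch will remain unresolved.

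4. For unresolved isolates, we will sequence the genome and calculate average nucleotide identity against candidate type strains in both directions. The species boundary will be 95–96%, and isolates matching none will retain "sp."

5. We will add spectra from confirmed strains to the library and inspect both scores and a spectral dendrogram. Routine species calls will begin only once the nearest relative separates.

Biochemical profiles and G+C content will not count as confirmation, since close species can overlap in both.

Reports of such false matches are mixed, and their frequency here is unknown. The analyst should therefore challenge the original library and PCR with authenticated sister strains. If the library reliably distinguishes the closest relatives, sequencing every isolate may be unnecessary.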